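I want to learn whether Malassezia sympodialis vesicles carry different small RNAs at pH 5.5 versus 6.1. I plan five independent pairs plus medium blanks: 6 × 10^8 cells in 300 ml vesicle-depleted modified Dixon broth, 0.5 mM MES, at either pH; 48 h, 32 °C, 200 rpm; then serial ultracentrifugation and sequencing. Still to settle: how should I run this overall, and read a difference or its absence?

Sequencing will report the relative abundance of RNAs in your pellets, reflecting the pH the cells actually experienced. MES at 0.5 mM absorbs only about 0.2 to 0.3 mM acid or base per pH unit here. Your cultures start at 2 million cells per ml and spend two days releasing fatty acids and metabolising amino acids, which could plausibly produce millimolar acid or base loads. The peptone and bile will buffer much more than the MES, so complete convergence isn't certain, but drift of several tenths is plausible against a gap of only 0.6. If the cultures converge, most vesicles may be made late under nearly identical conditions. You would see matching profiles, just as if pH had no effect, and cell-free blanks would hold their pH and give no warning.

The pellet can also contain medium particles and RNA from lysed cells. Bile and fatty acid solubility depends on pH, so recovery could differ without any change in cargo. Blanks at both pH values address medium-derived reads, but lysis needs a viability check and cleaner vesicles.

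I wouldn't rely on the recipe as written. First run a pilot, measuring pH at 0, 12, 24, 36 and 48 hours. Try roughly 50 to 100 mM MES, adjusting pH in the complete medium, matching osmolarity and checking growth. Use active pH control if either arm drifts by more than about 0.1 to 0.2. Then run your five pairs, record cell and particle yields, add a density gradient, and confirm candidates by RNase protection with and without detergent.

With the pH gap verified and viability similar, a consistent difference supports pH-dependent cargo, while its absence argues against large changes over this range. Without that verification, a null result says little, and a difference can only be attributed to starting pH.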